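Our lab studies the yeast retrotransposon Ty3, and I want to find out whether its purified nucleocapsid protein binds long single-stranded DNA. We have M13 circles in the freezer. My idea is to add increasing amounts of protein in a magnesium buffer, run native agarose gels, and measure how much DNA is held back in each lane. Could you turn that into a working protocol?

What stands out is that you are pairing a small nucleocapsid protein with a long, loose single-stranded circle. HIV-1 NCp7 compacts dilute M13 circles in magnesium, making them outrun free DNA in 1% agarose. Measuring only what is held back misses that complex. The effect is established for NCp7 and low ratios of NCp9, so you will need to test which way your Ty3 protein moves the band.

1. Use 1 ng/µL circles, about 3 µM nucleotides, in 20 mM Tris-HCl pH 7.4, 100 mM NaCl, 1 mM MgCl₂ and 1 mM DTT.
2. Titrate from zero protein through saturation. NCp7 saturates near 0.3–0.4 µM here, which gives you a starting point to bracket. Incubate every tube for 30 minutes at 37 °C.
3. Divide each sample, including the protein-free one, and treat half with SDS and proteinase K.
4. Run both halves on a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours at room temperature, then stain. I recommend this format, though it has not been tested against others.
5. Inspect both sides of the free band, and log smears separately.

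A fast band that returns to the free position after digestion counts as a shift. Measure particle size by light scattering before you call it compaction. If the band stays fast without protein, investigate degradation or lasting refolding.

If you get only trailing smears or stained wells, dilute protein and DNA together and repeat. If nothing moves, use an independent binding assay, because compaction can cancel retardation. If the bands only slow down, go ahead with your original scoring under those conditions.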